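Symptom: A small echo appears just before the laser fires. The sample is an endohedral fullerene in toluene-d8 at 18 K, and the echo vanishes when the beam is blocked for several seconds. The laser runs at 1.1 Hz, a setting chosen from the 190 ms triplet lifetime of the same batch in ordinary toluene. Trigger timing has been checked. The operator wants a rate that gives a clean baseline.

Likely cause: Triplets are outlasting the flash interval. Solvent deuteration alone can extend their lifetime, even for a cage without hydrogens, because removing about 1 s⁻¹ matters when the total is near 5 s⁻¹.

Remedy: Assume a lifetime about a third longer, near 260 ms. Drop to 0.4 Hz, scan the delay beyond 1.3 s, and fit the slow decay that follows spin thermalization. Set f ≤ 1/(4.6τ) for about 1% carryover, then confirm that halving f leaves the signal per shot unchanged. The one-third figure is only weakly supported, so trust your fit.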